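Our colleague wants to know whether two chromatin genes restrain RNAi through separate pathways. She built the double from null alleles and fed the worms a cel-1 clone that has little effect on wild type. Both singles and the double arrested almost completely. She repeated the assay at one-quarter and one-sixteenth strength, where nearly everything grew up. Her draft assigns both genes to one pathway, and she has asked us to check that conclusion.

The pathway assignment is unsupported, because every comparison sits at the ceiling or at zero. Arrest probably requires knockdown past a threshold, and replacing just a third of the food with vector can eliminate most of it. She should pilot density-matched mixtures containing 100%, 85%, 75%, 67% and 50% cel-1 culture, since the window is poorly documented and may shift. At the strongest mixture where the more sensitive single shows around 5–20% arrest, she should score all three genotypes together. Arrest exceeding both singles, confirmed with another weak clone, would support separate pathways.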